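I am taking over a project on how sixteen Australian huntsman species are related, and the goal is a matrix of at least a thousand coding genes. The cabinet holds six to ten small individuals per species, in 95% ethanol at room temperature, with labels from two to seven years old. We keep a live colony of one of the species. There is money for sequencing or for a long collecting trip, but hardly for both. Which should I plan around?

My instinct says transcriptomes require live spiders, but following it would spend the sequencing money on travel. Huntsmen kept for years like these can still give RNA. Good extracts yield a few thousand single-copy genes shared across species, comfortably above my target. I cannot count on every individual, so I need to learn how many pass.

Extraction uses up the animal, so one voucher per species stays in the cabinet. From the colony species I will pick a few preserved spares, oldest to newest, and one live control. I will blot them, grind each over liquid nitrogen and extract with 900 µl of TRIzol and 8 µl of glycogen. On capillary electrophoresis I will look at whole traces, remembering that arthropod 28S rRNA often has a natural break that lowers the score. Passing extracts go on to cDNA amplification and 250 bp paired-end sequencing.

After assembly and removal of prey and microbial transcripts, I will compare complete conserved (BUSCO) genes and ortholog counts at matched depth. Failure in the preserved samples alone sends me to DNA sequencing. A near match means I start on the other fifteen species and skip the trip.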